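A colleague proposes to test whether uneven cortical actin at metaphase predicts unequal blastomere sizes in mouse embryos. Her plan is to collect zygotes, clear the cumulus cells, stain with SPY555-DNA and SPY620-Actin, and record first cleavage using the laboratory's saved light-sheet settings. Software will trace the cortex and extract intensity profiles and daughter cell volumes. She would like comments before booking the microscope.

Clearing the cumulus leaves the zona pellucida in place during staining. According to reports, mouse zygotes label far better with these dyes when acid Tyrode's has removed it first. Since a weak outline would compromise both her profiles and her volumes, I recommend a pilot.

She should strip about 10 zygotes with a brief acid exposure, rinse them at once in KSOM, and keep 10 siblings intact. Both sets get 1.5 hours at 37°C and 5% CO2 in 500 µl of KSOM with 1:1,000 SPY555-DNA and 1:2,000 SPY620-Actin. They are then imaged under mineral oil in KSOM with 1:1,500 of each.

The saved settings could saturate on stripped cells and make an uneven cortex look uniform. She should choose common settings on the brighter set and compare background-corrected metaphase intensities, particularly for actin, whose share of the gain is unsettled. Unstained embryos of both kinds will show whether removal itself shifts cleavage timing or symmetry.

If the cortex is distinctly brighter and cleavage is unchanged, I would approve the study with zona-free zygotes and exposures newly set on them.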